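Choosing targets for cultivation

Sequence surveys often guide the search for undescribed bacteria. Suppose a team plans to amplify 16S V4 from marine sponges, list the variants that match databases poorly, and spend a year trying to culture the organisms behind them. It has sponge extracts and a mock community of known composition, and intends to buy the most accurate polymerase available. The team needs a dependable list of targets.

The list depends on preventing chimeras, hybrids of related templates that resemble new organisms. High fidelity is no guarantee against them. It reduces base errors, which denoising largely removes anyway, while chimera filters miss many hybrids.

Before surveying, sequence the mock with each candidate enzyme at the planned cycle number and below. Enumerate all two-parent hybrids of its references, and count reads at least three bases closer to a hybrid than to any reference. Prefer the enzyme with the smallest share of such reads, provided yield and denoised accuracy suffice.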